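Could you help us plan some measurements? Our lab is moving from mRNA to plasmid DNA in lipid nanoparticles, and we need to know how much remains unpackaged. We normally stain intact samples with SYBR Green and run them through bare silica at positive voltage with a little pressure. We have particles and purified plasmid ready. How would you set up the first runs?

Change the separation first, because your current conditions resolve mRNA but leave free plasmid overlapping the stained particles. Apply a dynamic neutral coating to suppress electroosmotic flow, then use reversed polarity, starting near −10 kV with 0.6 psi toward the detector for a 40 cm, 50 µm capillary. Look for unpackaged DNA well in front of the particles, and quantify it with matrix-matched standards. Experience across plasmids is still slim, so confirm that this peak rises both when you add plasmid and when you break the particles open with propanol.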